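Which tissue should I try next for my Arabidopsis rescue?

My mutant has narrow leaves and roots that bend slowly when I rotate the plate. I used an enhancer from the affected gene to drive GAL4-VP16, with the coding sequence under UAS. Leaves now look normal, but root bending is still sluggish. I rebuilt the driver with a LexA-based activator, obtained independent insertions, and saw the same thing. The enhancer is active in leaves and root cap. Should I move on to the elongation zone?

**Best answer:** Rotate a plate of driver-only seedlings first. You changed the activator and the insertion site, but kept the enhancer fragment. Such a fragment can cause a defect of its own and hide the rescue of one trait while another is fully corrected. The root cap could still be the right tissue.

1. Get each driver into plants with a functional gene and no effector, at the copy number used for rescue. Compare them with matched segregants lacking the driver. Measure bending separately from leaf shape, as healthy leaves won't clear the construct. This is the control that matters most.

2. See whether both drivers slow bending. If so, suspect the DNA they share. A different enhancer in the same vector helps exclude the backbone. Ideally it goes at the same site; with random T-DNA insertion, examine several lines.

3. Put your rescued mutants beside both wild type and driver-only plants. If the driver already makes roots sluggish, poor rescue cannot locate the gene's function.

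4. Obtain a narrowly expressed root cap driver from an unrelated locus. Confirm overlap using an endogenous reporter or intersectional label, and check that it causes no defect alone.

5. Redo the rescue, and run knockdown, with the same effectors in plants free of the original construct. Complete rescue together with slow bending after knockdown supports action in those cells. Establish which of them normally express your gene.

6. Revisit any experiments that intersect or subtract expression domains. If they contain an interfering fragment, trust them only for anatomy and unaffected traits.

The evidence here is thin: it concerns one Drosophila fragment and one behavior. Competition for transcription factors is an untested explanation. Don't assume that supplying more coding sequence will cure it, since the defect can persist despite transgenic expression.

If your drivers bend normally alone, try the elongation zone, and also consider timing, dose, splice form and background.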